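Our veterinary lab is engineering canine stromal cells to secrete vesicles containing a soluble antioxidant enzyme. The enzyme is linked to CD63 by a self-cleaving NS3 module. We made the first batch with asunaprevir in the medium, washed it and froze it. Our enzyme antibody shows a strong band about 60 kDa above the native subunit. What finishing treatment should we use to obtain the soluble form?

You will probably need a new batch, grown with no inhibitor. That upper band fits the intact fusion, and the proportion cleaved is effectively settled once vesicles are isolated. Holding them at 22 or 37°C for up to 72 hours is unlikely to help. Residual drug might play a part, but drug-free vesicles stall too, for reasons nobody has established. Prolonged dialysis is an untested rescue.

You can afford an active protease because cutting apparently lags enough for some enzyme to ride into vesicles on its anchor. Collect serum-free, drug-free medium after 48 hours, isolate the vesicles cold, and use them fresh or freeze them at −80°C.

Run equal particle numbers beside your old batch, which makes a useful fusion marker, and beside vesicles from cells expressing unanchored enzyme. Divide the lower band by the sum of both bands, but also judge its absolute intensity. Luminal enzyme should be digested by proteinase K only when detergent is present.

Support comes from a different cargo and cell line, so pilot this before scaling up.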